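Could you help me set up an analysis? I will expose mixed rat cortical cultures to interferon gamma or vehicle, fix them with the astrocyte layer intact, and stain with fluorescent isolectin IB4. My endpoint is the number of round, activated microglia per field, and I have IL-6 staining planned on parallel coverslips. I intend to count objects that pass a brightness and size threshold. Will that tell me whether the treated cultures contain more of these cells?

Yes, your thresholded count suits that question. IB4 causes trouble when someone wants all the microglia in such a culture, because it shows the round cells brightly and leaves ramified cells faint. Totals therefore need Iba1 or CD11b. Your endpoint is the round population, so the cells that fall below your threshold are ones you mean to exclude.

Stain the vehicle and treated sister cultures in one batch, and keep the microscope settings fixed. Ten or more random fields from each culture is a workable sample. Have someone code the images, apply the same intensity and size limits to all of them, and compare round, bright cells per field with the vehicle controls.

This is a workable activation readout, since these cells stain for IL-6 and activating treatments raise their number. Your own IL-6 staining will provide support for the activation claim. Describe any increase as more round microglia, because the count leaves out intermediate forms and does not say whether cells divided. Go ahead with IB4 as planned.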